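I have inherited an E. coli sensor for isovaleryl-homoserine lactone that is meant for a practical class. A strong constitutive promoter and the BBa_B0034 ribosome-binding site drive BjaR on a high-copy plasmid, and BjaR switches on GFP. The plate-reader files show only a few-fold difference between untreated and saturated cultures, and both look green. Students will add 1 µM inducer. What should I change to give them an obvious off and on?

My instinct is to protect BjaR expression, but this construct probably makes far too much. Surplus activator fires the promoter without ligand and can depress induced output too. Cutting its translation a hundredfold or more could make off darker and on brighter. Weakening GFP translation would merely dim both.

I'll first knock out bjaR. If the glow persists, I need to address the reporter promoter or readthrough. If it disappears, I'll give bjaR BBa_B0033, nominally 1% of its present site, and also build a weaker version with an inefficient start codon. GFP translation stays strong.

I'll titrate both beside the original and fit background-corrected fluorescence per OD for baseline, plateau, EC50 and Hill coefficient h. The winner has the highest signal at 1 µM divided by baseline, provided that baseline is distinguishable from autofluorescence.

EC50 may rise severalfold to a few tens of times, but we have inducer to spare. A 95% response needs EC50 × 19^(1/h), so with h near 1, I can tolerate about 50 nM. The evidence across strains is thin, so my own curves will decide.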